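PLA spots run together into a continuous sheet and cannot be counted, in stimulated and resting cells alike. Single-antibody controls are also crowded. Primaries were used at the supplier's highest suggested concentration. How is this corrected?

The primaries are almost certainly too concentrated, so nonspecific binding is saturating the assay. Titrate each at about 5, 20 and 50 times more dilute than now, with matching single-antibody controls. Choose the pair of dilutions giving separate, countable dots in stimulated cells and only a few per cell in the controls.

Include a well with no primaries. If that is crowded too, the probes are sticking, so block for a full hour at 37 °C, wash more thoroughly and never let the wells dry. If just one antibody's control stays crowded, check for probe cross-reactivity or replace that antibody.

If controls are clean but dots still merge, shorten amplification from the usual 100 minutes to about 60 and lower the exposure. The existing slides can't be quantified reliably.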